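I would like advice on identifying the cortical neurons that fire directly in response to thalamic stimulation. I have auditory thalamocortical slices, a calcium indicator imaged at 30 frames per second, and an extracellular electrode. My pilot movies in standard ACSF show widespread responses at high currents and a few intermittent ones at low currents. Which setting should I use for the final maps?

In these slices, recurrent bursts called UP states often start at lower currents than short-latency spikes, and calcium imaging is too slow to separate the two. Low settings therefore miss direct targets, while high settings add network followers. You need strong input with a quiet network.

Image over the largest early layer 4 field response and monitor layer 5 for sustained multiunit firing. Increase the current until four pulses at 40 Hz trigger UP states on consecutive trials. Then perfuse ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. The bursts must disappear while the early field potential stays unchanged. If they persist, reduce the current and retest both solutions.

In the high-divalent bath, average at least nine burst-free trials and count cells whose ΔF/F exceeds three baseline standard deviations over about 130 ms. Confirm recovery after washout.

Patch some responders, looking for latencies below 10 ms and jitter below 1 ms. High divalents can hide marginal cells. The threshold ordering also rests on little evidence, so run your own intensity series.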